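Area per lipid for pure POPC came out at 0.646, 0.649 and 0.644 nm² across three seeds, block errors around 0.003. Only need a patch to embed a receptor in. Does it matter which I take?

No, take any of them. The three agree within your block errors and match the experimental value for POPC, about 0.64 to 0.65 nm² near 30 °C.

Use the final frame of whichever is handiest, with molecules made whole. Just make sure the patch is wide enough to leave about 1.5 to 2 nm of lipid between the receptor and each box edge, with enough water for its loops and domains.

After embedding, equilibrate with semi-isotropic pressure coupling and release the protein restraints gradually over 10 to 20 ns. The lipids will repack around the receptor anyway.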